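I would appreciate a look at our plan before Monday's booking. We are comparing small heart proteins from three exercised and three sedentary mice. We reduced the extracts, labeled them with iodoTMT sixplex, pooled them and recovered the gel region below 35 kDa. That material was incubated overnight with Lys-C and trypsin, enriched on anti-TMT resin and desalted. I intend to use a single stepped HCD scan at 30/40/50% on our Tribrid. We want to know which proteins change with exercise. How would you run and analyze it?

A quick reading of "iodoTMT" and "below 35 kDa" could lead someone to treat this as a top-down experiment and slow your method for no good reason. When proteins enter the instrument whole, sequencing energies release their reporters poorly, and only about a quarter of cysteine-containing identifications may show every channel. Such samples benefit from a 25% CID scan paired with an 80% HCD scan.

Your overnight incubation with Lys-C and trypsin turned the proteins into peptides. These give sequence ions and reporters within the same stepped scan, so your plan is sound. I would proceed as follows.

1. Keep the single HCD scan at 30/40/50%. Record the fragments in the Orbitrap, starting the scan low enough to include the reporters at m/z 126 to 131.
2. Use your normal narrow peptide isolation window, around 0.7 to 1 m/z, to limit co-isolation.
3. Inject a small portion first, and confirm that the chromatography and reporter signals meet your usual standards.
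4. Search against the mouse proteome with tryptic specificity, specifying iodoTMT on cysteine and allowing methionine oxidation. Control the false discovery rate at 1% for peptides and proteins.
5. Apply the isotope correction factors supplied with your reagents. Keep labeled cysteine peptides with adequate signal, and discard spectra with substantial precursor interference, which flattens ratios.
6. Adjust the channels for total loading, sum unique peptides into protein values and take logarithms.
7. Compare exercised with sedentary animals using a moderated t-test, treating each mouse as one replicate, and correct for multiple testing.

When you write this up, flag proteins supported by a single peptide, since small proteins often have few cysteines. Describe the results as protein-level changes, because digestion usually removes the information about which proteoform each peptide came from. You can keep Monday's booking as it stands.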